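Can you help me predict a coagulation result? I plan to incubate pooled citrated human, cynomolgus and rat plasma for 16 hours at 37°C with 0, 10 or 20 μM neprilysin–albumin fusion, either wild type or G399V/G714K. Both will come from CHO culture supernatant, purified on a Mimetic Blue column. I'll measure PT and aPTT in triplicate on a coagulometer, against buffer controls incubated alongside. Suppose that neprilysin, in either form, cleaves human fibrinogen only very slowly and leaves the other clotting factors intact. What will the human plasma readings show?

Human PT and aPTT will most likely stay close to the incubated buffer controls, for both variants at both doses.

Your enzyme roughly matches or exceeds fibrinogen in molar terms, so even slow cleavage could remove some over 16 hours. However, both tests are insensitive to fibrinogen until it falls below roughly 1 g/L, from a usual level near 3 g/L. Prolongation would therefore require losing about two thirds of it. If cleavage is slow enough to leave most intact overnight, any change will be slight.

Expect every tube, controls included, to clot more slowly than fresh plasma, because factors V and VIII decay at 37°C. Your matched controls account for that shared shift.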